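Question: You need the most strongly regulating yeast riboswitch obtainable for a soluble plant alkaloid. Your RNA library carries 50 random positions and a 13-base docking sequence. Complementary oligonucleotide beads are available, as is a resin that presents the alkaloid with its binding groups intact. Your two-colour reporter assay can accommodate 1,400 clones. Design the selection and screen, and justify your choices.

Model answer: The beads offer Capture-SELEX, which usefully rewards ligand-induced structural change. It also requires diverse molecules to pair with one probe before they can compete. Any such requirement removes members that pair badly, whatever their other merits. In PCR assays of gene copy number, for example, a copy with an altered primer site goes uncounted in every replicate.

Here pairing fails when an aptamer's own fold sequesters the docking sequence. Capture alone would deplete these molecules and could deliver a moderate switch while losing a superior one.

Because the strongest regulator can belong to this class, I would use both methods, although evidence on how often columns win is scant. Half the library gets about seven capture rounds, with five-minute elutions at 100 µM ligand. The other half gets about ten column rounds, with preclearing on blank resin, twelve column volumes of washing and elution at 500 µM.

I would clone capture rounds five and seven and column rounds six, eight and ten, presort for expression, and measure 100 clones each. Once capture hits recur, the remaining 900 assays go to late column pools, even apparently inactive ones, and every outlier is retransformed and checked for dose response.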